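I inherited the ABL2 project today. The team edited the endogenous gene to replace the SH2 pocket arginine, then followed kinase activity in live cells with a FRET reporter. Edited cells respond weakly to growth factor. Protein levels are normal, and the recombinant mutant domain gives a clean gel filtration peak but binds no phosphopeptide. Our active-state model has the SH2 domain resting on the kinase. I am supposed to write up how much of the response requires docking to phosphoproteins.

Ordinarily I would assign the whole drop to docking, but that assumes this folded mutant retains its kinase-activating surface. The reporter would fall with either defect.

So I need both SH2 domains labelled with ¹⁵N, and their ¹H-¹⁵N HSQC spectra recorded in identical conditions without peptide. I will assign the peaks and see whether the displaced or missing ones belong to the modelled interface. If they stay within the pocket, docking remains my explanation. If they reach the contact, damage is possible though unproven, and I cannot give docking a percentage.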